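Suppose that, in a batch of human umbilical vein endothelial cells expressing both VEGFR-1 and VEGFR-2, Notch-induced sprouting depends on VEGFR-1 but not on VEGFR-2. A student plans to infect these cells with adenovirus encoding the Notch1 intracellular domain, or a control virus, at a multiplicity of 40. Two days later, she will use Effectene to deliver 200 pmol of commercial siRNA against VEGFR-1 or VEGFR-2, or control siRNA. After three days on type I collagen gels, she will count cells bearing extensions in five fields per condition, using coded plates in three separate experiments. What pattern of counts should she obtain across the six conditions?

My first thought is that Effectene was designed for plasmid DNA, and routine transfection assumes tolerant cells, whereas these are primary endothelial cells already carrying adenovirus. Still, lipid reagents can deliver siRNA to them, so I would expect partial knockdown, which would shrink the effect without reversing it. Three days on collagen should allow existing receptor to turn over, and the control siRNA cultures share any reagent toxicity.

The method also relies on distinguishable targets, so could each siRNA silence the other receptor? The proteins are related, but efficient cleavage requires a near-perfect match over about 19 nucleotides, and commercial designs screen against such matches. Cross-silencing would have to remove much of VEGFR-1 to make the VEGFR-2 siRNA suppress this response. That is unlikely, and blotting both receptors when confirming knockdown would reveal it.

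I therefore expect low, broadly similar counts in all three control-virus conditions. Notch1 intracellular domain with control siRNA should give clearly more cells bearing extensions, and the count should stay about as high with VEGFR-2 siRNA. With VEGFR-1 siRNA, the Notch-induced count should fall substantially towards baseline, probably remaining somewhat above it because knockdown is incomplete.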